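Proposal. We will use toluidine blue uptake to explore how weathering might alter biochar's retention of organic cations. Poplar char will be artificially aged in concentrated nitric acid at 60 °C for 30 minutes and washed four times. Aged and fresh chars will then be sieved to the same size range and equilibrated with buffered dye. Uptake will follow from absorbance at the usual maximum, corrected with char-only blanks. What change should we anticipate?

Review. Many referees would ask whether aging merely makes smaller grains, but sieving after treatment answers that.

My concern is that the treatment under study may also alter the liquid being assayed. Dissolved bystanders can depress a measurement, and when they vary with the experimental factor, that factor gets the credit. In protease digests of blood plasma, small solutes rise along with the protein and curb cleavage, making the protein itself look inhibitory.

Here the bystanders would come from the aged char. If they reduce absorbance, residual dye will be underestimated, and the authors could announce that weathering improves retention when the dye is still in solution and free to travel. I would anticipate an apparent increase of uncertain meaning.

Specifically, this nitric acid treatment can leave biochar releasing soluble fragments through repeated washes. These probably associate with the dye, whose band shifts about 35 nm to the red. The proposed blanks remove the fragments' absorbance but cannot correct the dye's.

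The proposal should make all uptake percentages conditional on validation. For each char, prepare a solid-free leachate at the assay's dose, pH and duration. Compare full, blank-corrected spectra of test supernatants and dye-spiked leachates with buffer standards, requiring unchanged shape and response. If the aged char shifts the band, report the leaching and make no retention comparison without a separately validated measurement, such as dye extracted from the solid.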